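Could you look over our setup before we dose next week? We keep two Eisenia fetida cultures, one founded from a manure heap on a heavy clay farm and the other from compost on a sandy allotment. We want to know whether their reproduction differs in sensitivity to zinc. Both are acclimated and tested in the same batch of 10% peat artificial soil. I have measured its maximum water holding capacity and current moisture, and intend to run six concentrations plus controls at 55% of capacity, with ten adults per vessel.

Your moisture setting is sound. I would change it if the vessels contained natural soils, where fine pores can hold water so tightly that 55% of capacity leaves worms short. Those soils are better matched by suction. Here both cultures share one artificial soil, so equal water content and packing already give equal water availability, wherever the founders were collected. Proceed as follows.

1. Calculate the water needed as dry mass × (0.55 × maximum capacity − current content), expressing both in grams per gram of dry soil. Count the zinc solution toward that amount.

2. Blend in the solution first, fill the vessels alike, and pour the balance into each without further stirring.

3. Use adults of similar age and weight, feed them equally and randomize vessel positions.

4. Verify moisture in spare vessels without worms on day two, and maintain it within 10% of the intended value.

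5. Fit a concentration–response curve for each culture using its own controls, then compare the EC50 estimates with their uncertainty.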